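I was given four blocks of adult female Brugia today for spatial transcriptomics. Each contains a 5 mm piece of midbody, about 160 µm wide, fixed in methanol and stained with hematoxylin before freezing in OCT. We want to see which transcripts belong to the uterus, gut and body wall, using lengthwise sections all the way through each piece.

I can't assume these froze level, and a hidden 1° slope would cost half my full-length sections, however well I align the block face. I'll shave a bed of blank OCT flat on the chuck, lock the head, and mark the chuck's position. Then I'll clear the old OCT from the cold worm, lay it fully against the bed, and freeze it promptly under chilled OCT. Cutting at the unchanged orientation should follow the body. RNA safety is only lightly tested, so I'll first compare integrity in moved and unmoved spares.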